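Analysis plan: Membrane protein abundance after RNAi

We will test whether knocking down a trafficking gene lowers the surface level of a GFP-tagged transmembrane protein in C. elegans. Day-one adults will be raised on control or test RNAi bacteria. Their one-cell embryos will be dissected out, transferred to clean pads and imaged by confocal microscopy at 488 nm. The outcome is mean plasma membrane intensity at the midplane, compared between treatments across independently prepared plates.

Much of the unwanted fluorescence in adult worm images comes from intestinal granules. Where these obscure a membrane-anchored reporter, brief fixation in 95°C water nearly eliminates their signal. Our specimens are isolated one-cell embryos, which have no intestine and have not yet formed gut granules, so we will image them live as usual.

Acquisition settings will be identical across treatments. We will subtract the membrane-region intensity of untagged embryos from each measurement, average the corrected values within each plate, and report the treatment difference with a confidence interval based on plates.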